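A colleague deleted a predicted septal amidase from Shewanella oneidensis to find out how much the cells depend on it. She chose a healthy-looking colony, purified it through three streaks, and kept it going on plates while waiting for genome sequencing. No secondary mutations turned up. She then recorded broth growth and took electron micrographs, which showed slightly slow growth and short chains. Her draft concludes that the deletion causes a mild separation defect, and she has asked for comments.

The draft needs a measurement from before all that streaking. An amidase mutant can lose much of its growth and chaining defect in about five passages without any suppressor showing up in its sequence. The evidence is qualitative and limited to one species, with no established mechanism, correction factor or safe passage number. She should therefore test her own mutant.

1. Above all, obtain early material. Unless she froze the original colonies, she should rebuild the deletion and immediately freeze several independent isolates, including tiny or sticky ones. Every passage counts, including those during construction.

2. Record growth, colony texture and cell shape at once. She should begin on plates, since a badly impaired isolate may fail in broth.

3. Passage the isolates and parent at least five times, or as often as her working strain if that is more, freezing intermediates. Then compare early and late stocks together with minimal regrowth.

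4. Measure the full distribution of chain lengths, clumps included, by light microscopy of gently handled samples. Clumping can keep long chains out of electron micrographs. Short chains may occur at both stages, so the telling change is the disappearance of the longest.

5. Score each trait separately, because one can persist while others recover.

6. Sequence both stages and complement the deletion. These checks look for secondary mutations and tie the defect to the gene, but neither shows that its original severity was preserved.

If the phenotype fades, she should report both states with passage numbers and treat the earliest as her best estimate. If fresh isolates match their descendants, passaged cultures are reasonable for those traits, although probing adaptation within the first colony would take inducible depletion. For now, her draft can only describe a passaged strain with no detected secondary mutations, whose initial defect may have been greater.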